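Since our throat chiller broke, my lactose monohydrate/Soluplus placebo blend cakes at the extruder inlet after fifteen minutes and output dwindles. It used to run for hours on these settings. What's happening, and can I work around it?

Heat is almost certainly creeping back from the barrel and making the Soluplus tacky in the inlet. Its glass transition is only about 70 °C, and lower when damp. Without the chiller, the throat takes about fifteen minutes to get warm enough for powder to stick, and the growing cake then starves the screws. You can usually work around this.

The best fix is to put any cool water through the existing jacket. A lab recirculator, tap water running to drain, or a pump in a bucket of chilled water will do. Start around 1 to 2 L/min at 15 to 20 °C and aim to keep the throat below 35 to 40 °C. Stay above the room's dew point, or condensation will cake the blend too. Before restarting, isolate the drive and remove all the old deposit, since fresh powder sticks to it.

If you can't use the jacket, turn the first heated zone off or down to 30 to 40 °C, lower the next by about 20 °C, and blow air across the outside of the feed housing. Starve-feed at 20 to 30% below your usual rate so powder never sits in the opening. Watch the torque, because the polymer will reach the kneaders colder.

Steam traveling back along the screws may be contributing. Soluplus carries some moisture, and lactose monohydrate releases about 5% water, mainly around 140 to 150 °C. Tape a thermocouple to the throat and inspect the next deposit. A fused, rubbery layer on warm metal means heat, while damp lumps or droplets mean steam. For steam, open a vent downstream of the first kneading block and keep the zones before that block below about 100 °C.

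Run for 45 minutes with a level throat temperature and steady output before trusting the fix. Failing that, work in ten-minute runs with cooling in between. If these placebos are setting conditions for an active batch, borrow a circulator, since changing temperatures and feed rate would spoil the comparison.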